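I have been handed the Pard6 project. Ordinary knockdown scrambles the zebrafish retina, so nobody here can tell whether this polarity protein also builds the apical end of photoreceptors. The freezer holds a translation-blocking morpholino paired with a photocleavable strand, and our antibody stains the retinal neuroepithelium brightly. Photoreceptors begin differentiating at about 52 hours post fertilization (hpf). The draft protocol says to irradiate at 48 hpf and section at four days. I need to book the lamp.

Four hours will probably be far too little. The freed morpholino has to find its message, and then all that Pard6 I can see has to decay. With photoreceptor polarity proteins, even ten hours can leave the cells looking normal, and I would wrongly call the gene dispensable.

I should subtract nearly a day from onset: 52 − 22 = 30 hpf. That lands while the layers are still forming, but leftover protein will probably carry them through.

I'll book 24, 30, 36 and 42 hpf, expecting to use 30, and keep the latest time that gives a strong phenotype with intact layers. The 22 hours rests on thin evidence, so I'll stain at 52 hpf before believing any negative.

First I need to confirm that my exposure, given at 5 hpf, mimics ordinary knockdown. Injected siblings will stay dark until fixation to reveal leakage. I'll also count photoreceptors before measuring them, since I could lose half the rods or more.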